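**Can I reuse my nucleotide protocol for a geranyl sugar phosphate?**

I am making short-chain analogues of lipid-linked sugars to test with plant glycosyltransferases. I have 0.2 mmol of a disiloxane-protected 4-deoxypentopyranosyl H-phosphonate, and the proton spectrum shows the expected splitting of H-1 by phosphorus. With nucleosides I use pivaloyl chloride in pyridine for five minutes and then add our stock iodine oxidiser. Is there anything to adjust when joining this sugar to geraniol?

**Accepted answer**

Yes. Run both stages in 2,6-lutidine, and make fresh oxidiser, because the stock solution usually contains pyridine.

Unlike your nucleosides, this compound has its phosphorus group on the anomeric carbon of a reactive sugar. Once activated, it leaves easily, and bulk pyridine can capture much of your sugar as the N-glycosyl pyridinium salt. Lutidine's nitrogen is too crowded to attack that carbon readily.

For your 0.2 mmol, strip the salt down from toluene and pump on it overnight. Take it up in 2 mL of dry lutidine, add 1.0 mmol of geraniol, and give it ten minutes of stirring. Then add 0.5 mmol of pivaloyl chloride drop by drop at room temperature. These proportions help limit the pivaloyl by-products that can accompany allylic alcohols.

Five minutes will be nowhere near enough. Expect around 22 hours, and let ³¹P NMR of aliquots tell you when to stop, as extra time opens the disiloxane.

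Chill the flask to 0 °C, add 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water, and stir for an hour. Work up with thiosulfate in triethylammonium bicarbonate buffer and chloroform. Run silica columns as needed, going from 0 to 10% methanol in chloroform with 1% triethylamine, and finish with a buffer wash to get the stable salt.

In CDCl₃, your product should be near −2 ppm, with H-1 still coupled to phosphorus. Peaks around −5 and −9 ppm point to pivaloyl phosphonate and pivaloyl phosphate, respectively. Gel filtration after deprotection removes leftovers of these, and you can keep ring-opened diester if you are desilylating anyway.

About 40% is realistic for simple alcohols, and terpenols give roughly a quarter to just under half. Those expectations rest on one azidoarabinose, and the improvement over pyridine has not been quantified, so try a scaled-down run with your sugar first.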